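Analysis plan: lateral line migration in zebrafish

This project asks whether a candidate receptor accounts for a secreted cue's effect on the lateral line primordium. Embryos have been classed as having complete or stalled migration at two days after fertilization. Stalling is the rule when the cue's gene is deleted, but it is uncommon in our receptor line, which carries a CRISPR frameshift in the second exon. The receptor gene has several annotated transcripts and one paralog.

A mild receptor phenotype beside a severe ligand phenotype can arise because another receptor helps, or because the mutant still makes working protein. An early frameshift can be bypassed by exon skipping, a downstream start codon or an alternative promoter. Crossing in a paralog mutation would leave the cause unclear, since a partial allele can be enhanced from within its own pathway or from outside it.

We will first map the frameshift onto every transcript. We will then blot mutant and wild-type embryos collected during migration, using antibodies that cover the shorter products. Reduced mRNA will not count as proof of protein loss.

Unless this establishes that no product remains, we will delete the coding region and verify the loss by blot. The primary analysis will compare this deletion, the frameshift, the cue deletion and wild type, raised together, for stalling frequency and distance traveled. An independent neuromast stain and a second null will provide confirmation.

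Equal defects in the two deletions will support a shared pathway without proving binding. Only a persisting difference will trigger paralog crosses, which will use the verified deletion.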